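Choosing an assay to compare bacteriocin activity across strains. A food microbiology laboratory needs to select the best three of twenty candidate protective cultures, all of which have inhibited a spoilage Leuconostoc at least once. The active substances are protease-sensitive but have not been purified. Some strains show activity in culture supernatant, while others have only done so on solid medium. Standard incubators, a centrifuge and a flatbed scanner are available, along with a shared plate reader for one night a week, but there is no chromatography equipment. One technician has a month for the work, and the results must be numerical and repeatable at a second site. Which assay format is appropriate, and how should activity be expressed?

Use a standardised deferred antagonism assay, growing spots on agar and then overlaying the indicator. Supernatant assays would unfairly penalise strains active only on solid medium.

Spot 5 µL of cultures at matched optical density onto 20 mL plates of buffered MRS containing 0.2% glucose, with four to six randomised spots per plate, including a reference producer. Grow for 24 hours at 25 to 30°C, anaerobically to limit peroxide. Overlay with 7 mL of 0.7% agar containing about a million Leuconostoc CFU/mL, incubate for 24 hours at 25°C and scan with a ruler. Include a non-producer and proteinase K controls in each run.

Express activity as zone width in millimetres, from colony edge to zone edge, and as a ratio to the reference. Report means and standard deviations from three independent days in duplicate. Both sites should share frozen stocks and medium lots. If clear streaks or detached patches appear, pouring may have moved a poorly diffusing bacteriocin, so retest that plate's strains singly and score recurring irregular clearing as positive without assigning a width.

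Allow one week for setup, two for ranking and one for confirming the top five or six, plus any irregular positives. For those with active supernatants, run neutralised twofold dilutions in the plate reader, reporting arbitrary units per mL as the reciprocal of the dilution giving 50% inhibition divided by the sample volume in mL. Because zones also reflect diffusion, confirm the final three in the food at its storage temperature.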